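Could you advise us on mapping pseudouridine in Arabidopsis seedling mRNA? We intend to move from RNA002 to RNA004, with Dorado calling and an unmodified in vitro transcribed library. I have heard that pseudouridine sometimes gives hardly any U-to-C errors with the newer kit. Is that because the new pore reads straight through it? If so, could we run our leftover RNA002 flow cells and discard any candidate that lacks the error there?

The effect is real in synthetic RNA, where some completely modified positions show little mismatch on RNA004 while Dorado picks them up. Its cause is unsettled. The changed pore, chemistry and basecaller might be responsible, but it could mainly be a matter of surrounding sequence. A clean RNA002 pileup therefore cannot rule out a site either.

For your seedlings, remove genomic variants and work at positions with at least 20 reads called as U. Take the share that Dorado marks as modified, then subtract the false-positive rate for that centred 9-mer in your identically processed control. Accept sites that reach 20% after subtraction, including those with little mismatch.

Laboratories do not all see the same behaviour, so examine several independently established, highly modified Arabidopsis sites with at least 20 reads each, alongside the control. If neither signal appears, run a synthetic standard before believing negatives. If C calls clearly exceed background, use them as extra support. If only Dorado responds, proceed on its corrected occupancy and drop the error requirement.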